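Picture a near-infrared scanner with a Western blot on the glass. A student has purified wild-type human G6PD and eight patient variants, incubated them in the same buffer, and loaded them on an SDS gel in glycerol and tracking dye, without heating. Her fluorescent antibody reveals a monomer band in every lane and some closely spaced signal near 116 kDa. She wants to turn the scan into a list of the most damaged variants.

Draw a separate box around each band near 116 kDa, because the slowest one reports damage. There can be three. Box the monomer too, subtract background, and divide each signal by the sum of all four.

Why not simply reward dimer, given that monomers are inactive? Healthy G6PD mostly comes apart when it enters an SDS gel unboiled, ending up about 70% monomer. Variants with impaired structural NADP+ binding form a dysfunctional dimer that survives and runs slowly. Reward dimer, and you may crown your worst enzyme.

So our student needs three or more independent runs, comparing each fraction with wild type by one-way ANOVA and Dunnett's test. She flags lanes with extra top band and less monomer, provisionally calling the largest excess worst. Normal-looking lanes stay tied until she measures specific activity and thermostability.

Laboratories have had mixed results with this pattern, so test it at your own bench. Include the defective K403Q variant, see that full denaturation erases the shift, and confirm flags by activity and size-exclusion chromatography.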